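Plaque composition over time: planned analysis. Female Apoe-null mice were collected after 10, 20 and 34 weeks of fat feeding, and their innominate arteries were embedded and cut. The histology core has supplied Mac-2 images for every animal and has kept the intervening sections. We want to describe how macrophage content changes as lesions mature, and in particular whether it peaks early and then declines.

Rationale. A decline in Mac-2 could appear even if no macrophages were lost. The antibody binds galectin-3, which most macrophages carry in early plaques but perhaps only a minority carry in late ones. The supplied images therefore mix abundance with phenotype, and the time course will be built on the broader marker CD68.

Staining and counting. The core will label three to five retained sections per animal for CD68 and galectin-3, adding a nuclear counterstain. All ages will be processed together. Every nucleated CD68-positive cell in the plaque will be scored as positive or negative for galectin-3.

Outcomes. Two curves will be drawn, each using one value per animal. The first will show total CD68 content and will decide whether there is a peak. The second will show f, defined as double-positive cells over all CD68-positive cells, and will describe the change in phenotype.

Cross-check. For each later age, the Mac-2 ratio relative to week 10 will be multiplied by f(week 10)/f(later age). The product should approximate the corresponding CD68 ratio, but will not replace it, because stained area and cell number are different quantities. No value of f will be taken from the literature, where the evidence comes from few animals and may not transfer to our staining conditions.

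Cell identity. An adjacent section will be stained for CD68 and smooth muscle actin, since smooth muscle cells can take on CD68. They may also shed actin, so their contribution cannot be settled without lineage tracing.

Interpretation. Mac-2 will be accepted as a proxy only between ages at which f proves high and similar. Animals lacking CD68 data will contribute Mac-2-positive area alone, with their total content marked undetermined. Statements about stability will await measurements of necrotic core, collagen and smooth muscle.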